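Dear student,

Blood vessels in a brain slice can still contract. Apply nanomolar endothelin-1 to study neurons, and the vessels tighten and the spikes vanish, probably because the tissue shifts. It looks just like powerful neuronal inhibition.

Similarly, many yeast die when given sorbitol with mating pheromone, though nobody knows why. Their reporters fail, making two compatible signalling responses seem mutually exclusive. In each case the treatment upsets the preparation, and the upset is read as regulation.

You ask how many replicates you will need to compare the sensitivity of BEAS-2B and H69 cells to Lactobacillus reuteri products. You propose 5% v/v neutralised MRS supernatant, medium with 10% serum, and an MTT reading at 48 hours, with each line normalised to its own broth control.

That depends on whether your preparations survive the exposure, because repetition can't remove a bias. Your counterpart to the disturbed slice and dying yeast is BEAS-2B in broth. Roughly 3% MRS can halve its signal in one day, a tenth of what H69 requires, and under 2% can do so in two. You would overstate its sensitivity to the bacteria, or get unstable ratios from ruined controls.

Spend your first plates on uninoculated, pH-matched broth, diluted twofold from 4% to 0.0625%, for the full 48 hours. Choose a dose at which both lines keep about 90% of their untreated signal, quite possibly below 1%. Measure the variation among independent supernatant batches at that dose, and calculate your replicate number from it.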